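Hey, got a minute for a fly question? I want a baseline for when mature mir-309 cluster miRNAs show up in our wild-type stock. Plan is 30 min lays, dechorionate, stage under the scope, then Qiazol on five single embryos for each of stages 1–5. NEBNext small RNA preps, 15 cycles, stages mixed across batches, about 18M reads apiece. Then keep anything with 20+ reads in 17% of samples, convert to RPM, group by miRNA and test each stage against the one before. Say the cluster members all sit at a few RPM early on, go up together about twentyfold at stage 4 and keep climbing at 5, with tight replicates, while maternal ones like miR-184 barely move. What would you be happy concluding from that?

Grouping reads could let one overamplified or readily ligated sequence drive a miRNA's total. Here, however, that would have to happen for every cluster member at the same stage, across tight replicates and mixed batches, which is implausible. Ligation bias is largely constant for a given sequence, and the filter requires about five of 25 samples, so it can retain even a stage-specific product.

Among the handling steps, dechorionation leaves the vitelline membrane protecting the RNA, but Qiazol also recovers the abundant 30-nucleotide fly 2S rRNA, which can enter the libraries unless blocked. This can cost depth and shift the RPM denominator. A denominator change large enough to give a twentyfold rise would also lift miR-184 and the other maternal miRNAs, yet they stay flat. Low early counts make the exact fold change less certain than its direction.

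It is reasonable to conclude that mature mir-309 cluster miRNAs are scarce through stage 3, accumulate together from stage 4 and rise further at stage 5, as expected from zygotic transcription of their shared precursor. This dates the accumulation of mature miRNA in this stock. Transcription may begin somewhat earlier, and the few early RPM do not distinguish slight maternal loading from background.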